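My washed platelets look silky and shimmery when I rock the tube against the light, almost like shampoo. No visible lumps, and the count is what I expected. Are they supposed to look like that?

Yes, that's just how they should look. The shimmer is called swirling, and it happens because resting platelets are flat discs that line up as the liquid moves and scatter light together. When they are activated or chilled, they round up and the suspension turns evenly cloudy. Blood banks use the same effect as a quick quality check. With a good swirl, no lumps and the expected count, you can go ahead with your experiment.

A few habits will keep them that way:

- Keep them capped in a polypropylene tube at room temperature, away from ice and the fridge. If your protocol includes a 30 minute rest at 37 °C, keep that step.
- Aim to use them within three to four hours, since responsiveness gradually falls. If you washed with prostacyclin or PGE1, allow at least 30 minutes in inhibitor-free buffer before testing function.
- Mix by slow inversion before taking each aliquot, and pipette gently with wide-bore tips, avoiding bubbles and vortexing.
- Add calcium or dilute into culture medium only just before use, because calcium lets any leftover plasma generate thrombin.

Swirling reports on shape, so it can miss modest granule release. If your experiment depends on a resting baseline, stain a small aliquot for CD62P by flow, alongside one stimulated with about 0.1 U/mL thrombin or, for human platelets, 20 µM TRAP-6. You want low staining at rest and a large rise with the agonist. For routine work, the swirl and count are a reasonable check.

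Rock the tube against the same light after each wash and again just before use, so you can spot any step that upsets them. A swirl that fades straight after resuspension often returns with a rest at 37 °C, whereas visible flecks or a falling count mean it's time for a fresh prep.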